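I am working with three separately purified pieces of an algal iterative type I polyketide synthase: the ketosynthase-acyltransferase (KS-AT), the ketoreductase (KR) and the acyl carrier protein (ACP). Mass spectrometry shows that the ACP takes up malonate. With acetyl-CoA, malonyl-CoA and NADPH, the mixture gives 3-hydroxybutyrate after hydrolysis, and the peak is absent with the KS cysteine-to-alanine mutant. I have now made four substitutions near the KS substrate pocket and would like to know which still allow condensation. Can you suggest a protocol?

The peak that depends on the KS cysteine shows that your excised ACP already supports condensation. Some carriers, once detached, accept malonate but give no product with their own active KS. That is why an untested set of fragments deserves a parallel reaction with the naturally free-standing *E. coli* holo-ACP. Your pair works, so go ahead with the algal carrier.

1. Use one ACP batch throughout, and confirm its holo content by mass spectrometry. Purify the variants as you did the wild type and measure their concentrations.
2. Prepare 50 mM phosphate at pH 7.5 containing 1 mM DTT and 10% glycerol.
3. For each variant, assemble 50 µL containing 100 µM holo-ACP, 5 µM KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH. Set up replicates.
4. Include wild type, the cysteine mutant and a tube without KS-AT in each session. The cysteine mutant helps reveal activity from host synthases carried through purification.
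5. Leave the reactions at room temperature for three hours. Do not try to follow them at 340 nm, because this much NADPH absorbs too strongly for an ordinary reading.
6. Add KOH to 0.35 M and heat at 65 °C for 20 minutes to free the bound product.
7. Acidify, extract with ethyl acetate, dry and silylate. Identify 3-hydroxybutyrate by GC-MS against a standard treated in the same way.

A variant that reproducibly gives product above the negative controls can still condense. If one gives none while wild type works, check its folding, its acetyl priming and its ability to load the ACP before assigning the defect to condensation itself. Report the outcome as retained or undetectable activity, since this endpoint establishes neither the native rate nor the final product of the synthase.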